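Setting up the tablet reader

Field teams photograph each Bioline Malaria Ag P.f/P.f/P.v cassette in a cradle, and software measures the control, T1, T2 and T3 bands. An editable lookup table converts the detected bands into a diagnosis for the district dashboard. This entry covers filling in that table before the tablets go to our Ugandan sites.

1. Map valid T2-only images to "malaria positive, species unresolved", whatever their intensity. Most P. malariae and P. ovale infections appear to give this pattern, and a camera cannot correct antibody cross-reaction.
2. Feed these records into total malaria only, because even a provisional falciparum label would inflate that species' count.
3. Display a prompt to collect a blood spot for four-species PCR and then treat, covering falciparum, since it remains possible.
4. Audit saved images against PCR species, because reports from other laboratories are mixed and local behaviour may differ.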